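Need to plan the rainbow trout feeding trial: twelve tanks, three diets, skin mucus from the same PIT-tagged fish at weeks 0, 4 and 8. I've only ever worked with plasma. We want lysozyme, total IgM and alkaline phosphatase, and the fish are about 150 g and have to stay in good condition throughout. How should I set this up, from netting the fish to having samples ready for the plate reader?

I'd collect mucus by absorption, which damages skin less than scraping, sampling about eight fish per tank, with tank as the replicate (four per diet).

Absorbents can retain particular proteins, so one may not suit all three assays. Try medical wipes for IgM, but first spin scraped mucus from spare trout through wipes, gauze and no absorbent. Choose the material with high, consistent recovery for each analyte, or scrape gently if none passes.

- Fast for 24 hours, net a few at a time and anaesthetise in buffered MS-222 (about 80 mg/L).
- Scan the tag, drain for ten seconds and lay each chosen material on its own fixed area of flank for fifteen seconds, avoiding the vent and discarding bloody samples. Return fish to aerated water within a minute.
- Keep pieces on ice in separate 0.45 µm filter tubes, spin within two hours (13,000 g, ten minutes, 4°C) and aliquot at −80°C.
- Use Micrococcus turbidity for lysozyme, a trout IgM ELISA and pNPP for phosphatase, normalising to total protein. Dilute in Tris-buffered saline (phosphate inhibits alkaline phosphatase).

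Pilot yields and dilutions on spare fish, because mucus contains far less IgM than plasma.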